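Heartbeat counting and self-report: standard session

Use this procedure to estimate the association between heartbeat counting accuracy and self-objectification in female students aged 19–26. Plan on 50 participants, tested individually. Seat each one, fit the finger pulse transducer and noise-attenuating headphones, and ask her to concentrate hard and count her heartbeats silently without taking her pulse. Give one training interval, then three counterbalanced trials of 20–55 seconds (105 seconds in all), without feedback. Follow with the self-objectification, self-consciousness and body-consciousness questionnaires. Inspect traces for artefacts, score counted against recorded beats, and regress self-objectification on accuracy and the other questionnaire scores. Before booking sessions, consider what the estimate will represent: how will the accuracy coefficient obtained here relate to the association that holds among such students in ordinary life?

The coefficient should be a fair, though imprecise, estimate of the association among similar students outside the laboratory, with self-consciousness and body-consciousness scores held constant. The session is unlikely to create or erase that relationship.

The procedure samples characteristics that participants bring with them. Self-objectification is a fairly stable view of one's body, and a couple of minutes of silent counting gives little reason to revise it. Because there is no feedback, nobody learns her score and then answers in light of success or failure. Every participant receives the same instructions and setting.

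Arousal could in principle link the two measures, since a nervous participant's heart beats more forcefully and may be easier to feel. To distort the coefficient appreciably, however, arousal would have to vary substantially between women and also shift their answers about long-standing attitudes. Here they are seated and tested individually, with no exercise, audience, mirror or appraisal of their appearance. Mild nerves may move a few counts, but should have little effect on how someone ranks appearance against physical competence. The likely result is a little extra scatter.

Book the sessions as planned and report the adjusted coefficient with its confidence interval, alongside the simple correlation. With 50 participants, the 95% interval around a modest correlation will extend roughly 0.25 either side. A negative coefficient would mean that, at similar scores on the other questionnaires, more accurate counters tend to self-objectify less.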